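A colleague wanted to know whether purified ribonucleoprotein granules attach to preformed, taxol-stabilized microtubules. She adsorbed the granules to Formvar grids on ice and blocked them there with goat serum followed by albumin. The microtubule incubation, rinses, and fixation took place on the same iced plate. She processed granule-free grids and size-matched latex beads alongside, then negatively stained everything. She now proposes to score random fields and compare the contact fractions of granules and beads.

Her procedure is sound, and she can score the grids as proposed. Blocking on ice becomes a concern when a grid is later warmed to 37°C with tubulin, because the film can then hold microtubules that touch particles by chance. Such assays need a second serum block at the assay temperature. Her grids stayed on ice from blocking through fixation, so they were already blocked at the temperature at which they met the microtubules. No warm block is needed. The granule-free grids and beads will provide the usual measures of background.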